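A target shielded from its label can pass for a target that isn't there. In electron microscopy, antibodies carrying gold particles mark exposed proteins well but may barely mark those within kidney basement membrane, probably because the dense network obstructs them.

In flow cytometry, the shield is the cell membrane. Cultured T cells hold increasing amounts of the receptor TIM-3 internally, beyond the reach of surface antibodies, so staining can decline while total protein climbs.

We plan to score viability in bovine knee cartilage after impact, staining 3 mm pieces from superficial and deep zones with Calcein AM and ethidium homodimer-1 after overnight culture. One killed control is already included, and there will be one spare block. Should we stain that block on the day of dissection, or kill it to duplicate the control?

These labels also face a barrier, so undercounting is possible.

| Label | Barrier | False conclusion |
|---|---|---|
| Gold antibody | Basement membrane, probably | Protein is scarce |
| Surface antibody | Cell membrane | Expression is falling |
| Calcein AM | Cartilage matrix, possibly | Few cells survive |

Cartilage needs testing, but in the outer annulus of spinal discs, calcein can miss live cells in small pieces while ethidium still stains. Healthy tissue reads about 3% viable, versus 90% after collagenase. No number of dead controls would reveal this.

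Stain the spare block fresh. Split each zone, pretreating half with Collagenase P (1 mg/mL, 1 hour, 37°C). If direct staining exceeds roughly 85% everywhere, skip digestion. If only digested pieces do, adopt it, after confirming in killed tissue that it preserves red counts.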